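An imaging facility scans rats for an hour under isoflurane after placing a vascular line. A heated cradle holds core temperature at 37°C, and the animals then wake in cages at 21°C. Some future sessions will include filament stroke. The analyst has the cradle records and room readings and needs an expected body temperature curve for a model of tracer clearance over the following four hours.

Begin with heat balance: C × dT/dt = M + P − k(T − Ta). Here C is heat capacity, T is core temperature, M is metabolic heat, P is external heating, k is thermal conductance, and Ta is air temperature.

Isoflurane lowers M and raises k by dilating skin vessels. The cradle supplies the shortfall, hiding the imbalance. On transfer, P becomes zero while T − Ta is 16°C. Because M and k recover more slowly than consciousness, temperature falls until production again matches loss.

The equation gives the shape but needs empirical values. Provisionally use a minimum near 34.5°C about 45 minutes after waking, including in untreated rats, and recovery over a few hours. Averaging troughs that occur at different times gives a slightly shallower curve.

Add no automatic fever term for stroke. Fever can follow hypothalamic ischemia, but occluded hypertensive rats may remain at 37–38°C even when warmed.

These estimates rest on limited nonstroke data, so check them with loggers sampling every five minutes. To restore P, place cages half over 37°C mats for about six hours and verify temperatures through 24 hours.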